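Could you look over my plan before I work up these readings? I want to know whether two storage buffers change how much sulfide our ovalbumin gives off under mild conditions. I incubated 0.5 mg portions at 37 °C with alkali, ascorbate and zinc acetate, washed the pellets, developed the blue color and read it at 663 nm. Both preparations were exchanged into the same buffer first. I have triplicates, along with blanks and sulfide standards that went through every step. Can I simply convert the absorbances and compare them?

Yes, go ahead. Ascorbate becomes a concern when protein is heated in alkali, since in NaOH at 80 °C it sharply lowers the sulfide yield. For a hot digestion I would use only trisodium phosphate, SDS and zinc. Your tubes were held at 37 °C, where ascorbate is unnecessary but does not depress the yield, so you have nothing to repeat or correct on its account.

1. Subtract the processed blank from the samples and standards.
2. Fit absorbance against nanomoles of sulfide, and confirm that your samples lie clearly above the blank and within the linear range.
3. Convert each reading to nanomoles and divide by 0.5 mg to obtain µmol/g.
4. Report the mean and spread for each buffer, and the difference with its uncertainty. Triplicates from one preparation reflect assay precision only.

State the incubation time and temperature, and describe the values as sulfur released by alkali under those conditions. They suit your comparison of similar samples, although a claim about absolute polysulfide content would need an independent method.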